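Fibroblasts kept without serum tolerate 50 µM of the compound CLR01, but lose viability in its "inactive" analogue, CLR03. Nobody knows why. Because ailing control cells give less signal, real inhibition by CLR01 looks smaller beside them.

Psychologists inducing feelings of detachment face something similar. Their neutral control, a nature video watched alone in dim light, itself makes viewers feel detached, narrowing the gap between groups. Each control moves the readout in the treatment's direction.

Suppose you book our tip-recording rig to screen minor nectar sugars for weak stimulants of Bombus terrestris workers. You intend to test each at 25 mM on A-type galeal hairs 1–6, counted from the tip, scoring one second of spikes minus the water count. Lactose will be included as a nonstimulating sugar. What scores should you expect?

Every score here depends on one presumed blank, and whatever that blank evokes is charged against every candidate. Like the video and the analogue, water has an effect: hairs 4–6 fire more to it than hairs 1–3, in spikes that cannot be sorted from the main sugar neuron's. Nonstimulating sugars stop this firing above about 10 mM. Expect lactose to score below zero, while a weak stimulant may look inert and be discarded.

Since the background changes with the solution, an additive position term won't remove it, and you cannot swap out water as you could a video. We advise recording hairs 1, 2 and 3 in every bee, both for screening and for subsequent thresholds. Confirm the quiet positions with water beforehand, and run a lactose series to see how their remaining background behaves.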